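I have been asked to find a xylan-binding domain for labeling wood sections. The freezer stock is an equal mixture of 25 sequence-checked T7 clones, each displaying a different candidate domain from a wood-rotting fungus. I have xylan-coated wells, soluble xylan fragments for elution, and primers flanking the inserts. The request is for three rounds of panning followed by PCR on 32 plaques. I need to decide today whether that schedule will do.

My first question is whether a binder will be common enough to pick by then. On glycan-coated wells, net enrichment may be only 10- to 15-fold per round. A clone starting at one in 10⁸ would need six or seven rounds to reach a tenth of the pool, and three would leave it invisible.

But I have 25 clones in equal amounts, so any binder starts at 4%, or odds of 1 to 24. Each round multiplies those odds by the enrichment. At tenfold, one round would bring a lone binder to about 30%, and two would bring it to about 80%. Even at 30%, the chance of seeing it among 32 plaques is 1 − 0.7³², which is practically certain. Nothing here is rare, so the requested schedule is ample.

I will run the three rounds, save each lysate, and sequence the inserts that recur. Then I will test the purified domains on xylan, since a clone can also become common by growing quickly.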